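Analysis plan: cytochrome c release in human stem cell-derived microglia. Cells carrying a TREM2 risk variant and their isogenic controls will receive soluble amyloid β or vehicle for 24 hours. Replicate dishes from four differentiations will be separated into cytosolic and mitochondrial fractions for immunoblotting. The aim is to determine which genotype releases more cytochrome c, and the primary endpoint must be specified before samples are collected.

The default endpoint will be mitochondrial loss. We will initially calculate it as 100 × (1 − treated/vehicle) for each genotype, using VDAC-normalised signals if VDAC is unaffected by treatment.

The reason is that cytosol can misrank lines. After a day of amyloid β, wild-type mouse N13 microglia lose more mitochondrial cytochrome c than a P2X7-low variant, yet carry slightly less in the cytosol. Microvesicle export is a probable cause, although injury is not excluded. The mismatch is not established in human microglia, so we will check for it here.

Both fractions will be measured at equal cell equivalents in replicate treated and vehicle dishes. For each genotype, we will compare cytosolic gain (treated minus vehicle) with mitochondrial loss (vehicle minus treated), in the same units. A shortfall would show that the cytosol misses protein, without distinguishing export, injury and degradation. Loss itself may also reflect reduced synthesis.

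Cytosolic signal will be accepted only if gain matches loss in both genotypes, with scatter well below the difference of interest. Otherwise, genotypes will be ranked by mitochondrial loss.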